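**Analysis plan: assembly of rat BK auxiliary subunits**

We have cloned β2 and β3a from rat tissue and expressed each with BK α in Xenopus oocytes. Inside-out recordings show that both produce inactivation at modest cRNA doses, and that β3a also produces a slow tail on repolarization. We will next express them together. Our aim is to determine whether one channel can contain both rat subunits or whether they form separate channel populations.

**Calibration takes priority.** We will not equate injected and incorporated proportions. Human β2 outcompetes mouse β3a roughly fourfold or more in oocytes, so equal doses look like β2 alone, even though that β3a is potent by itself and inactivates faster. A similar imbalance here could make a correct assembly model fit badly or fail to converge. Because the bias is unexplained, we will measure it afresh for the rat pair.

1. We will prepare both cRNAs in parallel and use the same stocks and oocyte batch throughout. With β2:α near 1:1, we will inject β2:β3a at 1:1, 1:4, 1:8, 1:12 and 1:24, alongside single-β controls. We will shift this range if it yields no intermediate tails.
2. We will write the effective β2 fraction as p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the injected amounts and s is one β2 advantage common to all mixes.
3. Patches will receive timed pulses of 0.05 mg/ml trypsin in zero calcium. Between pulses, we will step to +160 and then −160 mV in 10 µM calcium. Steady current divided by its fully digested value will give f(t).
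4. We will fit each control with f = [1 − exp(−t/τ)]^n. An exponent near four will support full occupancy. We will proceed only if the time constants τ2 and τ3 clearly differ.
5. With a = exp(−t/τ2) and b = exp(−t/τ3), we will fit random mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4. Each fit will cover all ratios with only s free, and we will inspect residuals at every ratio.
6. We will plot slow tail amplitude against f, expecting curvature for mixing and a nearly linear fall for segregation. We will also record single channels from an intermediate mix for at least 40 sweeps each, looking for tail opening frequencies between those of the controls.

We will favor a model only if one s describes every mix. Support for mixing will not be reported as proof of independent incorporation.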